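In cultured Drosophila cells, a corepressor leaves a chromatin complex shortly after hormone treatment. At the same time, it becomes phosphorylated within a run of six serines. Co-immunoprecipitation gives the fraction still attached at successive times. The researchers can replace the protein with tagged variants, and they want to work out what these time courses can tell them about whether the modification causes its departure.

With first-order exits and no rebinding, the fraction remaining is exp[−(k + d)t], where k describes phosphorylation-driven release and d spontaneous dissociation. Only their sum is observed. Six alanines may abolish k yet raise d by damaging contacts, leaving an apparently normal curve. Fewer alanines may reduce k alone and reveal retention. Therefore, assay the kinase-consensus subset and its overlapping pairs from the outset, beside wild type and the six-site mutant, and pursue the slowest to leave. Support for such compensation is indirect and limited to one protein, so estimate d by repeating the measurement after kinase depletion.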